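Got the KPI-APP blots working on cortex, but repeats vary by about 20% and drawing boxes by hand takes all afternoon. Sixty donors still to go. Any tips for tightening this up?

A 20% spread is fairly ordinary for tissue westerns, but 10 to 15% is achievable. The biggest gain usually comes from a common reference. Make enough pooled cortex lysate for the whole study, freeze single-use aliquots, and run it in two or three lanes on every gel. Normalise each lane to total protein, then to that gel's pool.

Before continuing, run the pool from about 5 to 40 µg and choose a load in the middle of the linear range for both signals. Keep the antibody lot, transfer and incubation times constant. Run each donor on two separate gels, balancing groups across gels, and decide your repeat threshold beforehand, such as duplicates differing by over 25%.

For the boxes, save a template of identical rectangles in Image Studio or Fiji's ROI Manager, then just nudge it into place on each blot. Automatic lane detection in Empiria Studio or Image Lab is better if lanes wander. Use the same molecular weight window and local background rule throughout, working blind on raw images. A short Fiji macro can export the measurements.

Some KPI antibodies give an extra band near 100 kDa in cortex, possibly immature APP or APLP2. If yours does, box only the upper band, keep background regions off both, and record the lower separately. Set the template by co-probing your pool for sAPPα and finding the KPI band that overlaps the upper sAPPα band.

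To find where your variation arises, quantify one existing image twice. If the numbers differ by more than about 5%, fix the boxes and background first. Otherwise, compare replicate lanes within and between gels to separate loading error from transfer and staining.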